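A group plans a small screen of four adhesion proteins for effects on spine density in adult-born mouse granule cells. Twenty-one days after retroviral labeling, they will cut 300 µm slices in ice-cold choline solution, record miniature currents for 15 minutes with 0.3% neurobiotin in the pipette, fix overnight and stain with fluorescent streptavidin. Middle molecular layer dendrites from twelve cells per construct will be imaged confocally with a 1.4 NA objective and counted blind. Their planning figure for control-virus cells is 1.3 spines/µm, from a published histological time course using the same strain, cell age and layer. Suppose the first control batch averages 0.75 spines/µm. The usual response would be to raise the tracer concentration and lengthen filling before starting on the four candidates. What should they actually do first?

We are about 40% below the planning figure, and more tracer will help only if the missing spines are present but unlabeled. Faint filling can hide thin spines, but neurobiotin is small, granule cells are compact, and 0.3% for 15 minutes is ordinarily adequate. We have no report of dim or fading dendrites. A 1.4 NA objective is appropriate too, although imaging deep in a slice can cost us detail.

Could we be comparing different populations? Spine density rises steeply around this cell age, but age, strain and layer all match. Variation between animals or counting conventions could contribute, though neither gives us a reason to fill longer.

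What clearly differs is the preparation. The histological figure presumably comes from brains fixed intact, whereas our cells have been chilled, sliced, rewarmed and dialyzed through a pipette before fixation. Spines can retract in the cold and regrow on rewarming, sometimes in excess, so we cannot assume the direction of a slicing effect. Whole-cell recording can also wash out components that support spine actin, and pipette withdrawal can injure the cell. There is thus a real risk that the procedure changes the number we are trying to measure, in which case longer filling could make matters worse.

We can separate these possibilities cheaply, assuming the retrovirus carries the usual fluorescent marker used to target the cells. If that marker reveals spines that streptavidin misses, filling is at fault. If unpatched neighbors have more spines than recorded cells, we should suspect recording or our choice of cells. If both are low, we look to slicing or the benchmark.

So we should leave the filling protocol alone and first count spines blind using the viral label, in recorded and unpatched cells from the existing slices. As a reference, we should include a few perfusion-fixed control animals at 21 days, counted identically. I am fairly confident this is the right first step, though the cause of the shortfall remains open.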